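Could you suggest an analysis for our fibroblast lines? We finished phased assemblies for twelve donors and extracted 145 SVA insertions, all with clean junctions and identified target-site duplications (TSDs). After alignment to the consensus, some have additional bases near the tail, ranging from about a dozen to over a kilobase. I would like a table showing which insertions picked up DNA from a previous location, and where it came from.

Keep even the dozen-base pieces. Transductions can be about 9 bp long, often just the parent's TSD, so conventional length filters discard real ones.

First, compare insertions carrying short pieces with related SVAs and their flanks. Require a match starting at the parent's TSD, directly beyond its tail, and use unrelated flanks as your chance control.

Next, map the longer pieces without insisting on uniqueness, because siblings can carry them too. Eliminate hits that end in poly(A) or lie within an SVA's TSD pair. Tabulate the remaining origin, or enter "unresolved" if none is clear.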